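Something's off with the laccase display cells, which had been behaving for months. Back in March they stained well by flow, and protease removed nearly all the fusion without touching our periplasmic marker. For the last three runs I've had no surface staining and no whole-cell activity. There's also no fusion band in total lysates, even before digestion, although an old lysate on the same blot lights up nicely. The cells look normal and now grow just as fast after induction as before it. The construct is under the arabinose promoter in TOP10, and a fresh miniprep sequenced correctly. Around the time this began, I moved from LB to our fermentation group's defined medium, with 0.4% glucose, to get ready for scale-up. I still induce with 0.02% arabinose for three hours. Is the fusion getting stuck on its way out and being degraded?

Probably not. The glucose in your new medium is almost certainly repressing the arabinose promoter, and 0.02% arabinose won't overcome 0.4% glucose. The timing, the missing band and the loss of the growth slowdown all suggest that the fusion isn't being made. Jammed export would usually still burden the cells.

1. Replace the glucose with 0.4 to 0.5% glycerol, including in the preculture, and keep the leucine that TOP10 needs. Expect slower growth.
2. Induce at an OD600 of about 0.5, trying 0.02% and 0.2% arabinose for three hours and overnight.
3. Run LB and the glucose medium alongside, all from one colony, and blot total lysates. A band in LB and glycerol but not glucose settles it.
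4. If LB also fails, make fresh L-arabinose and retransform into fresh TOP10. If only LB works, add 0.2% casamino acids to the glycerol medium as a test for nutrient limitation.

If the fermentation group needs glucose, let the batch glucose run out, then induce during a glycerol or strictly glucose-limited feed. Failing that, move to a tac promoter, which is much less sensitive to glucose.

Check the copper too, because defined media often contain too little to load a laccase. If staining returns without activity, add about 0.1 mM CuSO4 at induction and titrate, as it is more toxic than in LB.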